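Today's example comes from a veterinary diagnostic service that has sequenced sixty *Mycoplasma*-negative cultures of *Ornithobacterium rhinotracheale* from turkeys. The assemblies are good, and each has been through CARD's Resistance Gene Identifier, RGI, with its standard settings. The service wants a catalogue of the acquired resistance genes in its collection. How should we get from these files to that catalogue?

Each row in those files begins as a predicted protein aligned to a CARD reference. An exact match is Perfect, one that passes the gene's bitscore cutoff is Strict, and anything below is Loose. By default, you never see Loose hits. Yet a cutoff can be so tight that a full-length protein with about 99% identity misses it, a particular concern in species the database covers poorly.

So rerun `rgi main` with `--include_loose`, and judge every category by identity and coverage. For protein homolog models, start with at least 80% identity and 80–120% of reference length, and confirm that the alignment spans most of the reference. Those values are unvalidated, so sort by identity and look for a gap between close matches and the many distant ones.

Next, run ResFinder on all sixty assemblies, keeping imperfect matches. Catalogue intact genes that both tools support, and settle disagreements by direct alignment. For the rest, write "not detected" with versions and thresholds. We have little evidence on how often genes get hidden, so test a known carrier if you can.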